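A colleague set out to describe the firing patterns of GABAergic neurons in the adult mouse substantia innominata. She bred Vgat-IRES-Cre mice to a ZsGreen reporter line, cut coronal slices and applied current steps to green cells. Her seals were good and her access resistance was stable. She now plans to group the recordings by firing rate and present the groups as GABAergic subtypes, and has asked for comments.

The difficulty is that some of these cells may be cholinergic. Even brief Cre expression during development switches the reporter on for life, and this cross can mark more than half, sometimes nearly all, of the basal forebrain's cholinergic neurons. They could easily pass for a slow-firing subtype.

She should first stain spare sections for ChAT and count the overlap with green cells, since labeling differs among laboratories, mice and subregions. For new recordings, she should deliver about 30 nl of a Cre-dependent, fluorophore-only AAV to Vgat-IRES-Cre adults and patch four weeks later. This reports only Cre activity after injection and picks up just a few percent of cholinergic neurons. Vgat in situ hybridization should confirm identity, and injected littermates lacking Cre should show essentially no fluorescence.

She need not abandon crosses altogether. For a cholinergic comparison group, a ChAT-Cre cross is usually as trustworthy here as virus, with almost every labeled cell correct. Either should be accepted once at least 95% of labeled cells in her recording area stain for ChAT.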